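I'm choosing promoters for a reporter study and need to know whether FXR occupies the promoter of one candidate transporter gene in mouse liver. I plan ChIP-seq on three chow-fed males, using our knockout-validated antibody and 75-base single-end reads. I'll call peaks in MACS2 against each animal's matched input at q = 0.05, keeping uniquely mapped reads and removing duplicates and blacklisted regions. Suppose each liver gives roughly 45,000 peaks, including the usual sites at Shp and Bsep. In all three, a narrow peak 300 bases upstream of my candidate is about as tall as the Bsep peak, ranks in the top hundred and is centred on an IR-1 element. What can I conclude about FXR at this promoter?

You would have a narrow peak in three separate animals, each compared with its own input, using an antibody validated against the knockout. Recovery of Shp and Bsep indicates that the immunoprecipitations captured the expected sites.

A total of 45,000 peaks is generous, and the weakest may include noise or incidental contact with open chromatin. Loosening the q threshold would add more of those, while tightening it a great deal would remove thousands. A peak in the top hundred would survive either change, so your conclusion hardly depends on that setting. Likewise, more mice would refine its average height but would be unlikely to overturn something this strong in all three.

Much shorter reads could make placement ambiguous, especially within a transporter gene family, but uniquely mapped 75-base reads make that unlikely here. Duplicate removal deals with PCR stacks. With single-end reads it can also flatten the tallest peaks, so similar height to Bsep need not mean equal occupancy, but that ceiling would understate enrichment and cannot create it.

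The most serious alternative is that active promoters sometimes appear in immunoprecipitations nonspecifically, in ways input does not fully correct. That would poorly explain a sharp, exceptionally strong summit centred on an IR-1, the element FXR recognizes with RXR. The same positioning argues against the promoter merely being crosslinked to a distant bound enhancer. Chow feeding is no obstacle either, because endogenous bile acids are present and FXR can occupy sites without an added agonist.

You can conclude that FXR occupies this promoter in the liver of chow-fed male mice, very probably by binding directly at that IR-1. I would be highly confident of the occupancy and would not ask for another binding experiment before choosing it. Whether that binding changes transcription is still open, and is what your reporter study can address. Go ahead with a promoter fragment that includes the site, alongside a version with the IR-1 mutated, so that any response to FXR can be tied to that element.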